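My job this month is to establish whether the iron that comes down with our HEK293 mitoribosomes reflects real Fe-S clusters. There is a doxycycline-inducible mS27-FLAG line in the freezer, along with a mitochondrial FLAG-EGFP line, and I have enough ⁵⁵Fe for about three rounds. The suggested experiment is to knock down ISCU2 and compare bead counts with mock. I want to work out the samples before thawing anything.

A bead count includes every labeled iron atom that comes down, whether or not it sits in a cluster, and cells lacking ISCU2 accumulate iron. My knockdown could therefore read higher than mock even with real clusters in the normal ribosome. Some labs see this and others don't, so round one has to show how our cells behave.

With so little isotope, I'll include the alternative control from the start. Each line gets three treatments: mock, ISCU2 siRNA, and siRNAs against both mS25 and bS18m, the subunits that ligate the clusters. That makes six samples per round. My bait isn't a ligating subunit, so the siRNAs won't target my handle.

Transfections go on days 0 and 3, with ⁵⁵Fe-transferrin following the second. Doxycycline goes in at 2 μg/ml on day 4. On day 6 I'll prepare mitochondria-enriched fractions, lyse them, and save some lysate before adding beads. Forgetting that aliquot would be the costly mistake, because the EGFP beads can't reveal surplus iron that might cling to the ribosome itself. I'll express lysate and bead counts per unit of input protein, and blot for the depleted proteins, the bait and its partners.

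For ISCU2, lower bait counts with unchanged background and recovery would be the classic answer, and I could trust it because contamination only pushes upward. Level or higher counts with increased lysate iron or background would make that arm uninformative. If everything stays the same, it neither confirms nor excludes a cluster.

In the double knockdown I expect the signal to drop from around threefold over EGFP to about EGFP level. Small-subunit assembly will suffer too, so I won't claim to have mapped the iron to cysteines. If I get that drop with similar lysate ⁵⁵Fe, I'll report the iron as specific to the particle and spend the remaining rounds on replicates.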